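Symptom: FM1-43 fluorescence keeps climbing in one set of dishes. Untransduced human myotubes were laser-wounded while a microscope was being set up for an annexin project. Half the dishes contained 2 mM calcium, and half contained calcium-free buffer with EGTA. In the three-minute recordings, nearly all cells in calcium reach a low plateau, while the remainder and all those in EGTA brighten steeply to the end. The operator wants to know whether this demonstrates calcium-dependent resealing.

Diagnosis: The continuing rise is the expected sign of an open wound, because resealing requires calcium entry.

Short recordings can mislead when a repair protein is partly knocked down. Probably because the amount left differs between cells, around half the traces may show slow rises or high plateaus that cannot be called. The remedy then is to record each cell's position on a gridded dish and score its presence an hour after wounding.

These myotubes are untransduced, so no protein has been partly removed, and their traces fall into two distinct groups. Read the kinetics in the normal way.

Action:

1. Confirm that both sets of dishes had the same dye concentration, imaging settings and laser dose, with wounds of about one square micrometer.
2. Measure fluorescence in an equally sized region at each wound, using frames one to two seconds apart. Subtract the signal recorded before wounding.
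3. Plot each cell separately. Those that reseal in calcium should flatten at around 80 seconds.
4. Set category boundaries from these dishes and keep them fixed for the repeats. Label low plateaus repaired, large sustained rises unrepaired, and any others undetermined.
5. For each buffer, divide the unrepaired cells by the total wounded.
6. Repeat with independent cultures and report all three categories. Consistently greater failure without calcium supports calcium-dependent resealing.

Follow-up: When the annexin knockdowns begin, check whether the depleted myoblasts fuse. If they do not, deliver the shRNA about eight hours after the switch to differentiation medium. Laboratories have had mixed results with ambiguous traces and later cell loss, so the pattern may not appear in your line. Count your own undetermined traces at that stage, and before relying on attachment, confirm that clear dye failures disappear while unwounded cells remain.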